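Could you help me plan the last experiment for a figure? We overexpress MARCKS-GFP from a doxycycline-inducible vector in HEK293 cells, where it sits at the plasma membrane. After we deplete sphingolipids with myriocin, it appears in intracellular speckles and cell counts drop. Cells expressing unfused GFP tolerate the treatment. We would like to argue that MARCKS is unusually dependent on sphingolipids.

Use that experiment to find out whether an inert passenger on the same membrane suffers equally. In yeast, sphingolipid disruption can make membrane-anchored GFP punctate and toxic while sparing soluble GFP. Whether human cells do this is uncertain, but your unfused GFP cannot tell you, since it needs no membrane delivery.

1. Clone GFP ending in the membrane-targeting tail of H-Ras or K-Ras into your inducible vector. Ideally use both, because they reach the surface differently.
2. Confirm surface localization, healthy growth and abundance comparable to MARCKS-GFP without myriocin.
3. Treat these lines, MARCKS-GFP, a binding-impaired MARCKS and unfused GFP in parallel, at a dose the unfused GFP line tolerates.
4. Image speckles before cells deteriorate, and assess growth separately later. Divide each line's treated cell count by its vehicle count.

If the anchored controls match MARCKS, describe a general problem with membrane-targeted proteins. If MARCKS responds more strongly, build your argument on that margin alone. Its difference from unfused GFP could greatly exaggerate how special it is.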